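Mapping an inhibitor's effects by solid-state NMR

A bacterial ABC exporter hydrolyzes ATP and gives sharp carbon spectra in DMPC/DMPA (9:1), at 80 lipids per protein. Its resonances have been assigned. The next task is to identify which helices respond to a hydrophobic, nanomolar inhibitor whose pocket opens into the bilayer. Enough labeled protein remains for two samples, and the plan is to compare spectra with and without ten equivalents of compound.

This comparison will probably show little change, because the protein may remain largely uninhibited. An inhibitor arriving through the membrane can need roughly 30 times the dose in DMPC/DMPA that it needs in native-like POPE/POPG, possibly because it penetrates poorly. Unchanged peaks would then say nothing about which helices respond. Evidence for that factor is narrow, so establish inhibition with unlabeled protein first.

Reconstitute it in the present mixture and in POPE/POPG (4:1), both at 80 lipids per protein. Titrate from one to at least 300 equivalents, preincubate for an hour at room temperature, and express ATPase activity relative to each mixture's solvent control.

Choose the lipids that allow inhibition at a low dose. With R inhibitors and L lipids per protein, the compound's membrane mole fraction can reach R/(R + L). At 300 equivalents this is 79%, where spectral changes could reflect bilayer damage.

Confirm that the chosen lipids preserve basal activity and the spectral fingerprint. Prepare both labeled samples in them, one without inhibitor and one at the verified dose, since lipids alone can move peaks.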